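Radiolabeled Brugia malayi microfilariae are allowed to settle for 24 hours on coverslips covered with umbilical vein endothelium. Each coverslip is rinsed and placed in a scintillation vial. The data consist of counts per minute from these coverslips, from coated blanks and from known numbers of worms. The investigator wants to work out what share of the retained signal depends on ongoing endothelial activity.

When most worms remain unbound, blank-corrected signal is approximately Y = kNsa. Here k is signal per worm, N is the inoculum, s describes surface adhesiveness, and a is the factor contributed by activity, equal to one in inactive cells.

With matched worms and serum, Y(inactive)/Y(live) = (s′/s)/a, where s′ describes the treated surface. The ratio isolates activity only if s′ = s. Aldehyde fixation can raise binding tenfold or more, so it belongs in a separate test of surface modification. Unfixed, azide-treated cells tend to bind near live levels.

Accordingly, apply the lowest inactivating sodium azide dose for two hours at 37°C and wash five times with warm phosphate-buffered saline. Verify inactivity and confluence then and at 24 hours, since recovery also drives the ratio toward one. Confirm normal worm motility.

Take d as each experiment's log ratio and exponentiate mean(d) ± t × SD(d)/√n, with n − 1 degrees of freedom. A 90% interval within a preset margin indicates that metabolism is dispensable.

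Evidence is sparse and varies between laboratories, so check both treatments on your coverslips.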